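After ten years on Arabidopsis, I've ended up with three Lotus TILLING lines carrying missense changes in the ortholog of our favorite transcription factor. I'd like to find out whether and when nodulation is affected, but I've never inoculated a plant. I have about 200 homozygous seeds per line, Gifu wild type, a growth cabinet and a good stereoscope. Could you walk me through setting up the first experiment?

Start with a simple time course, comparing your lines with Gifu at 7, 14, 21 and 35 days after inoculation with Mesorhizobium loti R7A or MAFF303099. Sow about 60 seeds per line, allowing ten plants per harvest, ten uninoculated controls and some losses. Practice germination on Gifu first.

Unlike Arabidopsis, Lotus needs scarifying. Rub the seeds lightly with fine sandpaper, sterilize for ten minutes in about 1% hypochlorite, rinse five times and soak overnight. Germinate on 0.8% water agar for three days, then transplant into sterile, washed vermiculite or clay granules. Feed with quarter-strength B&D medium containing no more than 0.5 mM nitrate, since MS or fertilized compost will suppress nodulation. Use 16-hour days at about 22°C, randomize positions, and cover the seedlings for the first few days.

Grow the rhizobia in TY or yeast mannitol broth at 28°C for two to three days. Pellet, resuspend in sterile water to an OD600 of 0.02, and give each seedling 1 mL a few days after transplanting. Keep uninoculated plants in their own tray and water them first, because rhizobia spread easily.

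At each harvest, wash the roots and count bumps, white nodules and pink nodules, recording root length too. Gifu should have bumps at around a week and pink nodules by two to three weeks. If it doesn't, check the inoculum, nitrogen and waterlogging. Late or missing bumps in a mutant suggest early signaling, infection or initiation, while persistently white nodules and yellow shoots suggest failed colonization or fixation. Square agar plates with shaded roots are better for following individuals daily, though ethylene buildup can reduce nodulation (0.1 µM AVG helps).

If a line nodulates late or poorly, repeat it beside Gifu with both strains before naming the affected stage, since a weak allele's delay can depend on its partner. Both suit Gifu well, so you may see no difference.

TILLING lines carry many background mutations, so include wild-type siblings if available, and pot on spare plants for backcrosses and crosses between alleles. A shared phenotype in two lines is encouraging, while a normal result may only mean the substitution is tolerated.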